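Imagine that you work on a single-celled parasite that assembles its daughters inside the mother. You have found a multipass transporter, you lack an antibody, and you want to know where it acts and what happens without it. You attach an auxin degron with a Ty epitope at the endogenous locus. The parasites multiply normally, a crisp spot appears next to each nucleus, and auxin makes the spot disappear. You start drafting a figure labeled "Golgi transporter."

Hold off on that label. Disappearance proves that the spot is your fusion, but the degron may have trapped it there in transit. A barely visible remainder could be keeping the parasites well somewhere else.

Give the same parent a knock-in of Ty alone at the same site. Photograph both lines, untreated, with organelle markers across the division cycle. Let the small tag name the compartment, and verify it through another tag position if they conflict. Only then move to depletion. We have little evidence about how common this is, which is why you look.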